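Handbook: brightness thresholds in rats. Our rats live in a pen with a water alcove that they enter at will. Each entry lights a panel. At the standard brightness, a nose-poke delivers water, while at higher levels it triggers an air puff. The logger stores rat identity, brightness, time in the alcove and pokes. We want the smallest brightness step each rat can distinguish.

1. Plot safe-visit durations, separating visits with and without pokes. A sharp, early, pokeless peak probably represents rats passing through. Scoring these as withholding inflates false alarms and thresholds.
2. If that peak exists, fix a cutoff just beyond it before scoring, so the answer cannot influence you.
3. Remove every shorter visit, whatever the brightness or response, since selective removal biases the comparison.
4. Convert withholding rates to normal quantiles, z, and find where d′ = z(punished) − z(safe) reaches 1.
5. Report filtered and unfiltered thresholds, because some quick departures are real avoidance.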